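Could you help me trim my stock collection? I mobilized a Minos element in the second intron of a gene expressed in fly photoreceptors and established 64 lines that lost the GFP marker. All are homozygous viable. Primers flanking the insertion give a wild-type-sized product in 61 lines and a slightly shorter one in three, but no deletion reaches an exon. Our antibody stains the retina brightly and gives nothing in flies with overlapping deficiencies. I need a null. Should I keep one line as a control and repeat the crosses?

Those 61 normal bands describe only the DNA between your primers. A fully excised line with intact exons can still lack protein, possibly through a small or distant lesion. Nobody knows how often, so check before discarding anything.

Stain homozygous retinas from all 64 lines beside parental and deficiency controls. Cross reproducibly dim lines to a deficiency, and keep those that fail to complement. Then sequence their entire locus, introns included, against the parental chromosome. Choose your control only from precise excisions that show normal staining and a normal phenotype.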